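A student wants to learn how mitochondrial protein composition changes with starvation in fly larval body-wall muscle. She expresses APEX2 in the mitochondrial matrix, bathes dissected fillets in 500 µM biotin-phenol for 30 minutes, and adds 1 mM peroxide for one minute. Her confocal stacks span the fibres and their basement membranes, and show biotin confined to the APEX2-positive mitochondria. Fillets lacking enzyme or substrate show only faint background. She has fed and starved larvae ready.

**What would most people try first, and is it suitable?**

They would keep the standard recipe and proceed to streptavidin capture and mass spectrometry. That is suitable here. She should label independent fed and starved pools identically, discard proteins that are not enriched over negative controls, and compare normalised intensities between diets.

**When would that recipe mislead, and why is her case different?**

With a more exposed bait, excess radicals can apparently travel micrometres and label mainly extracellular matrix, while negative controls stay clean. Substrate or reaction time must then be cut until biotin and bait coincide. Her enzyme sits behind the inner mitochondrial membrane, in a sealed space crowded with targets, where standard conditions can suffice. Her stacks confirm that they do, since they include the basement membrane and show no labelling there.

**What would justify revisiting the dose?**

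A new compartment or preparation would, such as moving APEX2 to the muscle surface or Golgi. Having a surrounding membrane does not by itself guarantee confinement. For these fillets, she can start collecting.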